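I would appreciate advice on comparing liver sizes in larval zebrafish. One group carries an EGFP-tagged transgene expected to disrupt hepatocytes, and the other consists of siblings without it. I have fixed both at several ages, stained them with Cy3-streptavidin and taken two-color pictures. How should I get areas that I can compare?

Most people trace streptavidin throughout, but disturbed hepatocytes can stop staining while siblings remain bright, which exaggerates shrinkage. Look for green liver without Cy3 at every age. If you find it, trace transgenics by EGFP and siblings by Cy3. First, outline both signals independently in transgenics young enough to show both. The geometric mean EGFP/Cy3 area ratio and its confidence interval should lie near one relative to your effect, with no dependence on size. Otherwise, use sections. Later agreement is assumed, so check some older livers anatomically. If every liver stains completely, keep streptavidin throughout.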